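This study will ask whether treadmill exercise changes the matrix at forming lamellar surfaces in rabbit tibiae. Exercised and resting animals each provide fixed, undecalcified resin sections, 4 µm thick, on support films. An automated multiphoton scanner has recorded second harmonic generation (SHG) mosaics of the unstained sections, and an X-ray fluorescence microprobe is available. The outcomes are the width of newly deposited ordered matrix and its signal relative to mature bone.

SHG arises from ordered collagen molecules, which need not be packed into fibrils, and mineral may weaken it. We therefore expect fibril-poor deep osteoid to be brighter than adjacent mature bone. Classifying the strongest signal as mature would swap the compartments.

**Segmentation.** We will map calcium, iron and zinc on each scanned section itself, since consecutive sections cannot reliably locate a band roughly 8 µm wide. Registration will use osteocyte lacunae and exclude outer edges, with iron indicating marrow and zinc following mineral. Calcium will define the front. Bordering matrix with SHG and little calcium will count provisionally as deep osteoid, subject to birefringence continuous with the lamellae.

**Outcomes.** We will measure band width and (osteoid − background)/(bone − background) within single unsaturated tiles, matching lamellar orientation. The mineralization gradient, about 10 µm wide, and surfaces without a band will be reported separately.

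**Interpretation.** Groups will be compared using animal means. Because the expected ordering has limited support, we will verify it in each rabbit. Intensity will not be reported as fibril content.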